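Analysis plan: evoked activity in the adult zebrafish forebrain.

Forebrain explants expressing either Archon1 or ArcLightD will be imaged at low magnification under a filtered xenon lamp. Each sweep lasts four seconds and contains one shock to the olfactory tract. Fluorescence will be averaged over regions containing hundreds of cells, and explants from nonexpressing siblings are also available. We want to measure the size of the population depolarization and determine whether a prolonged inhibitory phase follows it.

Baseline drift will be measured for both indicators, because it could imitate the inhibitory phase. Archon1 will receive no exemption for its published photostability, which describes individual cells under intense red laser light. A lamp excites it weakly, and a regional average includes background fluorescence that may itself fade. We will allow for Archon1 recordings being the dimmer of the two and losing several percent per sweep, possibly more than the response. This expectation rests on limited evidence from brain slices, and the role of background is unproven, so our own controls will decide.

1. In every field, we will record sweeps without a shock, using the same illumination and four-second duration. Some will be reserved for validation.

2. From unfiltered traces, we will calculate percentage loss as 100 × (F_start − F_end) / F_start. Resting brightness and absolute loss will appear beside it, to show whether a large percentage merely reflects a dim preparation.

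3. We will image sibling explants through each filter set to estimate the brightness and fading contributed by unlabeled tissue.

4. The corrected response will be (F_stimulated − F_unstimulated) / F_rest at each time point. If control sweeps are too noisy, we will instead subtract an exponential fitted outside the response. Population signals in slices take roughly 150 ms to fall to about a third of peak, or 300 ms with ArcLightD. We will exclude several times that interval, together with the suspected inhibitory period.

5. We will apply the identical correction to a reserved unstimulated sweep, which should become flat. An inhibitory phase no larger than the remaining deviation will be reported as unresolved.

Response amplitude and drift will be tabulated separately, since the indicator with the larger signal may also have the less stable baseline.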